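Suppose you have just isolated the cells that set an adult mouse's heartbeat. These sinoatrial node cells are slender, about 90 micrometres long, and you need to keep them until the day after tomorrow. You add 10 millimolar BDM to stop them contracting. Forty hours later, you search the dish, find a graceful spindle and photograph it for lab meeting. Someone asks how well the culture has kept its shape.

Think about everything you scrolled past to find that cell. Across the dish, cells in BDM become shorter and rounder, much as if you had added nothing. A few remain convincing, and your eye goes straight to them.

The supplement you want is (S)-nitro-blebbistatin at 20 micromolar, because it preserves both length and the fraction of spindles. Its parent compound, blebbistatin, preserves length at about 6.5 micromolar, though that fraction slips a little.

Laboratories have not all found the same thing, so check for yourself. Share each isolation among the three drugs and an untreated dish. Take wide pictures at random positions at the start and at 40 hours. Count the elongated cells, divide by all cells, including the little balls, and multiply by a hundred. Keep the totals per field, which expose detachment. Then measure along each cell's midline, saying whether you included round cells.

Why report both shape and length? Because the last spindle in a deteriorating dish can still be 90 micrometres long.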